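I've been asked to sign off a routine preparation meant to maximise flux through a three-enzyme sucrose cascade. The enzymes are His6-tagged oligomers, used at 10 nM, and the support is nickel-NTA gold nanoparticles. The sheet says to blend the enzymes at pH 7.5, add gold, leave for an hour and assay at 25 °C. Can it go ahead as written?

I pause at the blending, which offers several cross-linkers to one support at the same moment. If such links form quickly and hold, whatever arrives together probably stays together. So my enzymes might be trapped in a layout that passes intermediates poorly, and I'd hand over a needlessly slow catalyst.

With ZnS-coated particles, pathway-order loading can beat a blend, and backwards loading can trail it. Reports disagree even there, and nickel-NTA gold is a different surface, so I need a test.

I'll add enzymes to the gold in reaction order, mixing gently, 10 minutes apart. I'll also try a third of the gold before each enzyme, at the same spacing, because fresh portions can help on quantum dots. Blended and gold-free controls get equal enzyme and the same final hour. After unshaken triplicate assays, the fastest method goes on the sheet.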